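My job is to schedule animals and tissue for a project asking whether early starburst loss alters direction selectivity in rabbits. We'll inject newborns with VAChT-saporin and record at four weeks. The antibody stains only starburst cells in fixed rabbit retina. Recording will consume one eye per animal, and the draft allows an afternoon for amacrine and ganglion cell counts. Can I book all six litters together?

Booking everything at once commits us to a lesion whose selectivity has been inferred from dead tissue. Which cells a toxin kills during development also depends on uptake and vulnerability, and counts near the target can't reveal a casualty in another layer.

That gap matters in young ferret kits, where this kind of conjugate can deplete horizontal cells about as much as starburst cells, although most ganglion cells persist and photoreceptors appear intact. With the mechanism unknown, I can only suspect the same in rabbits. But if it happens, our afternoon of counting would miss it, and we'd spend six litters attributing a mixed lesion's effects to one class.

I'll book a pilot first. Control sections must establish what calbindin and calretinin label in rabbit, since I can't assume the ferret patterns. Then I'll take treated and saline eyes at four weeks, cut vertical sections at matched eccentricity, and stain for ChAT, a ganglion cell marker and whichever marker best reveals horizontal cells, adding DAPI for thickness. Using animals as replicates, I'll compare each class's loss with the target's and confirm surprises with a second marker. The remaining litters will wait, because substantial collateral loss would mean scheduling a more selective manipulation before claiming a starburst effect.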